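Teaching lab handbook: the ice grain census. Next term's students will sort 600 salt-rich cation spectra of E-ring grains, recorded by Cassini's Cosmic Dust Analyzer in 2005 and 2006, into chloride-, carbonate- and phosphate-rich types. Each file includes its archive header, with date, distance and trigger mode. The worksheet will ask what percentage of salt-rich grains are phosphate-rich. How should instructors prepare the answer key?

Put two percentages in the key, one for impact-triggered spectra and one for all 600. Recognized phosphate-rich grains turn up mainly in impact-triggered recordings, while most salt-rich spectra are ion-triggered, so expect the overall percentage to be nearly three times lower.

1. Mark spectra with peaks at 125, 165 and 187 u (±1 u), plus 63 u. Require 23 u only where recorded, because a recording started by Na⁺ omits that line.
2. Tally grain type against trigger mode, so that students can see where the phosphate identifications fall.
3. Among the N impact-triggered spectra, calculate the phosphate-rich fraction p. Add its standard error, √[p(1−p)/N], to show the counting precision.
4. Divide all phosphate-rich spectra by 600. This shows how much the denominator matters.
5. Explain why both answers stay. Phosphate may go unrecognized without the sodium line, or these grains may trigger on impact more readily, so the restricted figure is not proven better.
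6. Give full credit to students who report both percentages and draw conclusions that fit both.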